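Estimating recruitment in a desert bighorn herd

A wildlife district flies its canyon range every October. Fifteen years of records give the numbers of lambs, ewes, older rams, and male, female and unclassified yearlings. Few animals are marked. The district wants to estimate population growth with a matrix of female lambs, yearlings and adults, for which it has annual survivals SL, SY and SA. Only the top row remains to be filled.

Avoid assigning lambs per recorded ewe to adults alone. Despite the separate columns, observers put an unknown, variable fraction of both yearling sexes among the ewes, so this practice understates recruitment. With comparable coverage, yearling females should number about half the previous October's lambs times SL. Repeated shortfalls suggest misclassification, although the evidence is indirect. Balanced yearling sex counts do not exclude it.

For each survey, calculate a ratio that these errors cannot affect:

R = lambs / (ewes + female yearlings + male yearlings + unclassified yearlings).

Then apply it to adult females plus twice the yearling females, and halve it for daughters. Using next October's R, the top row is:

[2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA].

The doubled entry sits in the lamb column because today's lambs will be yearlings on that flight. It restores the yearling males in the denominator and implies no breeding. If independent data show k yearling males encountered per yearling female, replace 2 with 1 + k. Lambs missed from the aircraft remain uncorrected.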